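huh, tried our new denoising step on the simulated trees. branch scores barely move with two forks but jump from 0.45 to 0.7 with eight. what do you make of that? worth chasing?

Yes, it's worth a day or two. The gain may well be real: with eight forks, branches tend to be shorter and supported by fewer cells, so noise matters more. Two forks may already be easy enough that there's little to fix.

I'd check in this order:

1. Repeat on 10 to 20 seeds, scoring the same datasets with and without denoising. Complex trees give unstable fits, so one jump could be luck.
2. Check that the simulated branches diverge. In Splatter's paths mode, they can fold back near earlier ones, increasingly so with more forks. As a rough check before denoising, take the fraction of nearest-neighbour edges joining branches that share no branchpoint, in normalized expression and your embedding. Overlap in both implicates the simulation. A gain confined to those trees suggests tolerance of overlap, so base your comparison on well-separated ones.
3. Look at the two-fork baseline. If it's near the ceiling, add noise or reduce depth and see whether a benefit appears. If it's mediocre, something besides noise may be limiting it.
4. Run two, four and eight forks with cells per branch and branch separation held constant. If the gain disappears, it's about sparse or weak signal more than fork count.
5. Inspect the trees and count the inferred branches. Smoothing can improve a score by merging small branches. Include an unbranched simulation to see whether it invents forks, too.
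6. Compare with simple kNN smoothing and a tuned number of PCs, making sure no method was tuned on the test trees.

If it survives those, try a second simulator, checked the same way, and real data with known lineages, since a denoiser can look unusually good when its noise model matches the simulator's.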